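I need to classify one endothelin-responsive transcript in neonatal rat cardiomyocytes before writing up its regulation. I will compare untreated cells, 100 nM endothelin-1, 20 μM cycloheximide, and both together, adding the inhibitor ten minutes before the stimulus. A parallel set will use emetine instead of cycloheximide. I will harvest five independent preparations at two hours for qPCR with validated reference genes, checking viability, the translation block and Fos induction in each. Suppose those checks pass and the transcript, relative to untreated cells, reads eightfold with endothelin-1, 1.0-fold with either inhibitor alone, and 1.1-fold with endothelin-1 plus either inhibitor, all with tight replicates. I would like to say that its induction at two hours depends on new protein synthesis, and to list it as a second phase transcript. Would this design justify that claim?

An eightfold response falling to 1.1-fold means that only about one or two percent of the increase remains. With five independent preparations and tight replicates, noise cannot plausibly account for that, so my concern is whether the inhibitors could erase the response for some reason other than blocking translation.

Dying cells would fail to respond, as would cells that had lost endothelin signaling or general transcription. The viability check addresses the first, and Fos addresses the others, because its induction uses proteins already present. Translation inhibitors can raise Fos by themselves, so it is an imperfect witness for receptor signaling, but it does show that these cells can still accumulate an inducible message. Ten minutes of pretreatment also leaves little time to lose the signaling machinery before the stimulus arrives.

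Cycloheximide has side effects, including stress kinase activation and stabilization of some messages. Could those distort my comparison? Either inhibitor alone leaves this transcript at 1.0-fold, so there is no shifted baseline concealing an induction, and validated reference genes make a normalization artifact unlikely. Emetine is chemically distinct and gives the same answer, which makes a peculiarity of cycloheximide a poor explanation. I have also measured the translation block instead of assuming it.

What remains is the identity of the required protein. It could be a factor induced by endothelin-1, or a short-lived one that must be continually replaced, and it could act on transcription or on message stability. Those alternatives would matter if I claimed that a particular immediate early gene drives this transcript. Under all of them, however, the rise at two hours needs ongoing translation, and that is the operational meaning of a second phase transcript. Further experiments would refine the mechanism without being necessary for the classification.

I am confident that the design supports the claim as worded. I would report that induction at two hours depends on new protein synthesis, list the transcript as second phase, and proceed with the write-up.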